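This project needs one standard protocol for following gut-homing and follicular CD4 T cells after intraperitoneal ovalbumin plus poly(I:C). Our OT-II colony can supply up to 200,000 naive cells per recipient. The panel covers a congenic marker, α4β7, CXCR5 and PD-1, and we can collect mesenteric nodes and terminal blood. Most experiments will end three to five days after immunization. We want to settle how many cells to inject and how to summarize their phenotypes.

In this system, transferring 50,000–200,000 cells raises the α4β7+ share of donor cells in day 3 mesenteric nodes above that obtained with 5,000, and the gap closes by day 5. Reasoning from competition for priming predicts the wrong direction, and a pilot read only on day 5 would wrongly approve every dose.

1. Assign mice to 5,000, 50,000 or 200,000 cells, keep immunization identical, and sample every dose on both day 3 and day 5.

2. Base the early comparison on nodes. The smallest transfer leaves only around a hundred donor cells per gram of blood on day 3, too few to phenotype.

3. For each marker and day, subtract the mean percentage at 5,000 cells from that at each larger dose. Expect the α4β7 difference to start positive and approach zero. Judge convergence from confidence intervals, remembering that a wide interval settles little. CXCR5+ and CXCR5+α4β7+ frequencies should show no detectable shift.

4. Weigh terminal blood and calculate, by subset where counts permit, relative egress = donor cells per gram of blood / donor cells in the nodes. Similar ratios are expected and argue against altered exit, although survival and tissue entry also influence them.

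5. Adopt the lowest dose that supplies enough events. Going from 50,000 to 200,000 is unlikely to improve day 5 recovery. Any experiment needing a large transfer for early circulating cells must include a low-dose node control and describe its early phenotype as dose-dependent.

Questions about exiting CXCR5+PD-1+ cells will require lymph, because these cells can be present there yet undetectable in blood.

These expectations rest on one receptor and one regimen, and the mechanism is unknown. We will titrate again if the receptor, antigen dose, adjuvant or route changes, and will not infer unchanged germinal centers from unchanged CXCR5.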